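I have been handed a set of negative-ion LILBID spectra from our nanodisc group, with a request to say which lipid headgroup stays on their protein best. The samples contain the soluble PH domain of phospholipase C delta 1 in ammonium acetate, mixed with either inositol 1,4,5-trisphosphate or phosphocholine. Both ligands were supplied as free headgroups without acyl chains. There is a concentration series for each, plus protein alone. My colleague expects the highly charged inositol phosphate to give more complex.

My first question is whether there is any reason to distrust that prediction. I know that charge and hydrogen bonding are poor guides to the lipids left on a nanodisc scaffold after disruption. Dioleoyl PC, PG and PS come out about level there, possibly because the scaffold holds them mainly by their tails.

These ligands have no tails, and the tubes contain no scaffold or bilayer. This domain also has a well-established basic pocket that recognizes the inositol phosphate through salt bridges and hydrogen bonds. My colleague's reasoning fits, so I will do a normal binding analysis.

1. I will confirm that protein concentration, buffer and laser energy were constant, and that the energy was gentle enough to preserve complexes.
2. I will use the protein-only spectrum to locate the free protein and identify background salt adducts.
3. I will look for each complex at the protein mass plus one ligand mass, allowing for charge state. The shifts are small, so I may need to fit overlapping peaks using the free protein's peak shape.
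4. I will subtract the baseline and integrate the free and bound signals over the same charge states.
5. I will calculate fraction bound = bound area / (bound area + free area), assuming that the two forms are detected about equally well.
6. I will plot that fraction against ligand concentration. Binding in the pocket should level off at one ligand per protein, while further adducts at high concentration would suggest nonspecific attachment.
7. I will compare the ligands at matched concentrations and request repeats wherever the difference is close to the noise.

If the inositol phosphate saturates while phosphocholine barely binds, I will report headgroup selectivity. I will describe the occupancies as apparent, since some complex can be lost during desorption.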